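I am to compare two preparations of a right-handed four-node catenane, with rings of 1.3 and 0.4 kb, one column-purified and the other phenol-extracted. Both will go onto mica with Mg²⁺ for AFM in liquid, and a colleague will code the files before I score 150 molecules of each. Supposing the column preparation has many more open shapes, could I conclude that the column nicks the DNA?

Scorer bias is the obvious worry, but with coded files I won't know which preparation I am judging.

I am less comfortable using shape on a surface to infer strain in solution. Adsorption can erase the folds that strain produces, and whatever else bends the molecule then decides how compact it looks.

Here, Mg²⁺-treated mica removes most plectonemic crossings from small supercoiled DNA, while the link between the rings remains. A right-handed link induces positive writhe. A nicked large ring probably folds into a positive loop with the small ring around it, whereas negative supercoiling resists that loop. I could therefore end up rejecting the gentler purification.

For this catenane on this surface, nicked molecules favour clustered crossings and supercoiled ones favour open shapes. Extra openness would suggest, if anything, less nicking by the column. Before saying even that, I will image nicked and supercoiled unlinked plasmids in our buffer to see how many crossings survive. I will also nick a portion of each preparation deliberately, which should shift a largely intact sample towards clustering. Every molecule gets classed as open, clustered, taut, bow-tie or unclassified before any is discarded as untraceable, and my verdict on the column will rest on the nicked fraction in a gel.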